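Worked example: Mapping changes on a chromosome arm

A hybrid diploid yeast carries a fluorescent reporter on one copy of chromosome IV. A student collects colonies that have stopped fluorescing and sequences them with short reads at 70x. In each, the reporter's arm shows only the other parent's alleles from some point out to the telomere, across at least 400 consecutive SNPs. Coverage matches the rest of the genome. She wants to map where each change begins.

One normally reads homozygous calls directly as loss of heterozygosity, a practice that can mislead when a run has fewer than about ten SNPs and a few shared reads could explain it. Here, every tract contains hundreds of markers covered by independent reads, so local miscalls cannot account for it. The student should accept the tracts without spore confirmation. Normal coverage argues against deletion or chromosome loss. She can place each boundary between the last heterozygous marker and the first marker of the homozygous run.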